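A DNA-nicking enzyme guided to a reporter gene can reduce its protein without writing any edit, by an unknown route. Prime editors contain this enzyme, so comparison with a guide that targets nothing exaggerates their editing. A targeted version that can only nick reveals the background.

A carrier protein that cannot hold the small tag ubiquitin can still promote tagging by the truncated enzyme HUWE1, also for unknown reasons. Omitting the carrier makes it seem chemically active. In each case, being present has an effect that only a disabled substitute can separate from function.

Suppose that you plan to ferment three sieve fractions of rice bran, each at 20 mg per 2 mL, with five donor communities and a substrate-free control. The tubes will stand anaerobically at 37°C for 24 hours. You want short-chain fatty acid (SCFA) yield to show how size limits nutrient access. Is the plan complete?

Feeding is bran's function, as editing and carrying are above, but each fraction also supplies a different amount of surface. Your control has neither food nor surface, so access may get too much credit. Non-nutritive particles can raise SCFA modestly, and more when finer, even after 24 hours in 5% glucose. Published results conflict, so check locally. Glass is a looser match than a disabled protein, which makes any correction approximate.

1. Prepare washed glass beads in the three sizes, at several masses up to 500 mg per tube.
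2. Supply 5% glucose to these and to bead-free controls.
3. Incubate with the same donors, and look for SCFA rising with mass and falling with diameter.
4. Compare with bran at similar surface area before attributing its size effect to access.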